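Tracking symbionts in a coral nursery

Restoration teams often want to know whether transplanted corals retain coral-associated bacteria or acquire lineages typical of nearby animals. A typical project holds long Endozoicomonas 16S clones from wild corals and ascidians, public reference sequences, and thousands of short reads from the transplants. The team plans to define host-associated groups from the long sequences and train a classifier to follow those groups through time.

A classifier inherits the errors in its training labels. Because Endozoicomonas can possess divergent 16S copies, groups taken from a pooled tree may represent different genes from the same organism. An apparent newcomer could then be the original resident.

Begin with separate gene copies from finished genomes, and identify recurring blocks that distinguish copies within strains. Score all long sequences, public ones included, at these positions. Work with one unambiguous type at a time, starting with the commonest among references. Allow for around a third falling outside it, and check the proportion for each host.

Next, realign with outgroups and construct parsimony, likelihood, and Bayesian trees. Well over half their splits may conflict, so only clades in their strict consensus should become training labels.

Remove short reads of other copy types, and flag those that miss the diagnostic positions. Then apply a naive Bayesian classifier at 80% confidence. Unassigned reads may simply be uninformative.

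How much mixed copies distort trees is poorly measured. Gauge the effect locally by marking type and host on an unfiltered tree.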